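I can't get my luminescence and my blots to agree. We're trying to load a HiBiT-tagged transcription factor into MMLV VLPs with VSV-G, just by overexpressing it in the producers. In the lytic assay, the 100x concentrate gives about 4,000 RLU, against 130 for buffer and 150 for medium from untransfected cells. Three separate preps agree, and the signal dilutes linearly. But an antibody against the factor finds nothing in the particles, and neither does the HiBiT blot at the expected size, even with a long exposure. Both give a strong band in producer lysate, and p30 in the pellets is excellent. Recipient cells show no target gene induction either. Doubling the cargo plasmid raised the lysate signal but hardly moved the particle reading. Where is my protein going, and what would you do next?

Most likely your protein is staying in the producers, and much of your reading comes from the particles themselves. A transcription factor usually goes to the nucleus, and nothing is recruiting it to budding particles. HiBiT is extremely sensitive, so 4,000 RLU from a 100x concentrate is a trace at best, consistent with blank blots and no induction.

The reading barely follows cargo expression, and neither blank contains particles. There are three sources to consider:

- MMLV particles with VSV-G can give lytic signal without any HiBiT, which would also be reproducible and dilute linearly. The cause is uncertain, so measure it directly. Make three preps with untagged factor, process them identically and compare at equal p30 on one plate. If they also read near 4,000, that is your real blank. Unless tagged preps exceed their mean by three standard deviations, report the factor as undetected above particle background.
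- A little tagged protein or a fragment may be carried over in vesicles or debris. A prep without Gag-Pol tests this, and a density gradient should reduce it.
- There may be slight passive packaging. That signal would need both Gag and the tag, and resist proteinase K unless detergent is added. Inactivate the protease before assaying, and treat untagged particles alongside, since their background could also look protected.

Run the first two controls together, with a HiBiT protein standard curve. Convert only a clear excess over untagged particles into the amount loaded per lane, and blot a dilution series of producer lysate to see whether you could ever have detected it.

Meanwhile, I'd stop raising the plasmid dose and fuse the factor to the C terminus of Gag. Borrow the engineered VLP layout of Gag, nuclear export signals, an MMLV protease site, then the factor with its own nuclear localisation signal and HiBiT. Start at one part fusion plasmid to three parts Gag-Pol. Look for a large rise over the untagged control and a band at the released size. If the fusion hurts budding or activity, try FKBP/FRB recruitment instead.

Before testing delivery again, transfect the tagged factor directly into recipients to confirm that it can induce your target. With VLPs, sample RNA at about 6 and 24 hours, because the response may be brief.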